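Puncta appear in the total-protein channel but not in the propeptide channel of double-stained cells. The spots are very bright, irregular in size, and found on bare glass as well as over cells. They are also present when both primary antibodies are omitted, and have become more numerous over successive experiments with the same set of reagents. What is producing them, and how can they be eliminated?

These are almost certainly aggregates of the fluorescent secondary antibody used for the total-protein channel. They appear without primaries and on bare glass, so they are not antigen, and their restriction to one channel points to that conjugate. The steady increase suggests a stock deteriorating through repeated freezing and thawing, age or contamination.

The surest fix is a new vial, but you can often rescue the old one:

- Spin the stock at 15,000 g or more for 10 minutes at 4°C and pipette from the top, since the pellet may be invisible.
- Dilute it just before use in fresh, filtered blocking buffer, usually to 2 to 4 µg/ml. If spots persist, pass the diluted antibody through a low protein binding 0.22 µm filter.
- Incubate in a humid chamber, because antibody that dries onto glass won't wash off.
- Wash at least three times for five minutes in PBS with 0.05% Tween 20.

To confirm the source in an afternoon, treat blocked, cell-free coverslips with unspun secondary, spun secondary, a fresh or borrowed secondary, or buffer alone, and image them at identical settings. Spots that are plentiful with the unspun antibody and scarce on the others settle it. If the buffer-only coverslip is also speckled, suspect precipitate or microbial growth in the blocking solution or PBS and remake both, then try fresh mounting medium. Such debris is less likely here because it usually fluoresces in several channels.

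Store the replacement in the dark in small aliquots as the datasheet directs, avoid refreezing, and include a no-primary control in every run.

Take care with the data you already have, because spots positive for total protein and negative for propeptide look just like mature protein, and would give a false rise in processing over time. Size and brightness filters based on the no-primary controls may rescue lightly affected images, but I would restain for anything you intend to publish.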